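Dear Tomas,

Plate feeding assays are meant to show whether bacteria need a receptor to obtain iron from transferrin. With too little chelator, even cells lacking the receptor grow, probably on stray iron taken up by another transporter. Their growth hides a real defect.

Microscopy of lamins, the proteins that line the nucleus, has a comparable weakness. Their fatty anchor can keep them correctly placed even when a mutation impairs their assembly into a mesh. Both tests can be passed by means other than the one under examination.

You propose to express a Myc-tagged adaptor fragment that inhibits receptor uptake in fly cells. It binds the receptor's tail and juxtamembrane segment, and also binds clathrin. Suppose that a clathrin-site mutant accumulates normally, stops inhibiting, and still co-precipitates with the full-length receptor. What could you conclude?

Your precipitate has two means of support as well. Either receptor contact might act as the stray iron or the anchor does, hiding damage to its companion and tempting you to blame clathrin alone. For now, you could say only that inhibition depends on the mutated residue.

Hidden damage is just a suspicion for your adaptor, but it occurs in the Alix fragment Bro1-V. Its I212D mutant, aimed at the cofactor CHMP4, binds intact Gag through p6 while losing the nucleocapsid contact, so its failure to inhibit is ambiguous. Compare your exact wild-type and mutant fragments against intact receptor and receptors missing each segment in turn. Attribute the effect to clathrin only if each contact holds by itself.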